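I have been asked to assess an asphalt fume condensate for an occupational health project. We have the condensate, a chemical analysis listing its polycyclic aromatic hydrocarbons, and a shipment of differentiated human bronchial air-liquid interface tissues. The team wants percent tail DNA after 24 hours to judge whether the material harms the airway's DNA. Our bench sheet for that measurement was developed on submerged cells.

Tails from bulky adducts arise when repair cuts DNA and hydroxyurea plus cytarabine prevent the gaps from closing. However, the standard 1 mM/10 µM pair, fine for monolayers, also increases tails in differentiated vehicle controls. I could miss a weak condensate that way. I'll run twofold dilutions around 0.25 mM/2.5 µM in the basal medium, seeking a nontoxic pair with controls near 20% tail DNA. Apical benzo[a]pyrene at about 0.57 µg/cm² should still read positive. Support for these numbers is slim, so I'll verify that before spending any condensate.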